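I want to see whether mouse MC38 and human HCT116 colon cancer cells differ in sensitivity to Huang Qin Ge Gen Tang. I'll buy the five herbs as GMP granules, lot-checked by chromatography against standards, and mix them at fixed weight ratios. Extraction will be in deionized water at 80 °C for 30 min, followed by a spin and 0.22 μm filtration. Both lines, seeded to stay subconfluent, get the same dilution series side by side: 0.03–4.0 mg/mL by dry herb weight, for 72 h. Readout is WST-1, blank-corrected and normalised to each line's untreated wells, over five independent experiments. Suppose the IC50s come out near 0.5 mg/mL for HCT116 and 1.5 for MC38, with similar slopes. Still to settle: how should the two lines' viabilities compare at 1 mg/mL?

I notice that 1 mg/mL sits between the two IC50s, at twice the HCT116 value and two thirds of the MC38 value. With similar slopes, that puts the lines on opposite sides of half viability, unless something distorts the comparison.

Could variation between herb lots do that? Processing and extraction can change the flavonoid and alkaloid content, and so move the absolute IC50s. But the granules are checked against standards, the ratios and extraction are fixed, and both lines receive the same dilutions side by side. A change in overall potency would shift both curves together. Reversing a threefold gap would take a substantial, selective change in composition, which seems unlikely here and wouldn't alter the curves already measured.

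I also wonder about the extract's colour and its polyphenols, which can reduce WST-1 without cells. That would inflate apparent viability at high doses. However, the same concentration adds roughly the same background to both lines, and cell-free blanks containing extract at each dose remove it. Provided those are the blanks used, I don't see it changing the order. Besides, I'm interpolating within the same curves that gave the IC50s.

For numbers, I'll assume curves running from 100% to near zero, so the viable fraction is 1/(1 + (dose/IC50)^h). A Hill slope of 1 gives about 33% for HCT116 and 60% for MC38, while a slope of 2 gives about 20% and 69%.

So at 1 mg/mL, I expect HCT116 to be clearly less viable than MC38, at roughly 20–35% versus 60–70% of their untreated controls. HCT116 is about threefold more sensitive to this preparation, as measured by metabolic activity at 72 hours.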